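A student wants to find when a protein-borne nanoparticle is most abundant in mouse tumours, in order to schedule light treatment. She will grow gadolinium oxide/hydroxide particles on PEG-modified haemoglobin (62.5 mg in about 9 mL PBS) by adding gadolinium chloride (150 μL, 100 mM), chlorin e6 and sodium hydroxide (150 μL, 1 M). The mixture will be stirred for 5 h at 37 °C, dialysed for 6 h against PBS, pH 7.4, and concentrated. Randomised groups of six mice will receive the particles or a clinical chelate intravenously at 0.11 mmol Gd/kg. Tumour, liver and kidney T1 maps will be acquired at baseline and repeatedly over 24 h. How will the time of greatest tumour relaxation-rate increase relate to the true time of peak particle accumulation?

The increase in relaxation rate, ΔR1, is the change in 1/T1 from baseline and equals relaxivity multiplied by local gadolinium concentration. It therefore follows particle concentration as long as the metal stays with the particles and their relaxivity is reasonably steady.

Could gadolinium leak out in suspension and give a signal with its own timing? To move the peak, a substantial share would have to be free, and the chemistry is strongly against that. The mixture contains 15 μmol of gadolinium and receives 150 μmol of hydroxide, over three times the amount needed to form Gd(OH)₃. The PBS supplies roughly 90 μmol of phosphate as well, and gadolinium phosphate is extremely insoluble. Dialysis then removes small soluble species while keeping the particles in phosphate at pH 7.4. Appreciable dissolution would require acid or a strong chelator, and the suspension contains neither. Any remaining free ions would be far too scarce to shift the tumour curve or cause toxicity that alters this experiment.

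The clinical chelate should peak in the tumour within minutes and largely clear through the kidneys over the next few hours. The larger, PEG-coated particles should circulate longer and enter the tumour gradually, probably giving a broad maximum hours after injection, along with more persistent liver enhancement. The actual hour must come from the maps. Because she is comparing times within the particle group, she does not need to know the absolute relaxivity to find it.

**The time of greatest tumour ΔR1 should match the time of peak particle accumulation, to within the spacing of the scans**, and she can use it to schedule light treatment.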